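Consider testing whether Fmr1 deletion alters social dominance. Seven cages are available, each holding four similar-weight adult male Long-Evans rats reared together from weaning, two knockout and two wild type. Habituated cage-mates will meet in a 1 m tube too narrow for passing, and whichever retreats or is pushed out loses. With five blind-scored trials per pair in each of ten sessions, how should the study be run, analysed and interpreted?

A rat entering the tube meets a familiar cage-mate in a familiar space and can push, hold or retreat. Body mass could decide that contest, but it would take a consistent, appreciable genotype difference to mimic dominance. These animals have similar weights, so that is unlikely, and weighing at each session will confirm it.

The rat also carries each result into the next encounter. A recent loser may retreat sooner, so fifty trials between two animals largely measure one relationship repeatedly. This matters for the analysis, but learning who yields is part of dominance and does not invalidate the test. Retreat could alternatively reflect dislike of confinement or poor movement, although habituation and comparable solo crossing times would make that explanation small.

The study can therefore run as proposed. Each rat should first cross the tube readily alone. All six pairings per cage should then be tested in varied order, with starting ends balanced, simultaneous release, equal rests, cleaning between trials, and predefined rules for losses and timeouts. The four mixed pairings per cage give 28 pairs and 1,400 trials for the genotype comparison, while the same-genotype pairings complete the hierarchy. The main analysis should compare the seven cage-level knockout win proportions with 50%, for example by permuting genotype labels among rats within cages, and report the effect with its interval. Rank stability, contest duration and first versus later sessions are useful secondary measures. Consistently fewer knockout wins would indicate lower tube-test dominance among familiar males, and consistently more would indicate higher dominance. A result near 50% would leave modest effects open with only seven cages, and behaviour towards strangers would need its own test.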